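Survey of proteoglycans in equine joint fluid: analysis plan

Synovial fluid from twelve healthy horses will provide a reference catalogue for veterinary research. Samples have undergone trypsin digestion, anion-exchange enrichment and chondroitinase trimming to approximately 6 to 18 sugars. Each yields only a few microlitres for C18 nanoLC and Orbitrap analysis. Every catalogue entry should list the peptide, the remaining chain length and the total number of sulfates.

**Acquisition.** Each sample will receive a single positive-mode run, using a spray voltage near 1.8 kV, MS1 at 120,000 resolution and HCD at 30% and 40%. We considered alternating polarities to protect sulfate. However, the heavy losses happen in the collision cell and appear limited during gentle ionization. Alternating would sacrifice sampling of faint precursors for spectra that sequence peptides poorly.

**Assignment.** Identification will require three or more b/y ions, the bare peptide or a linker ladder, and m/z 362.11. Sulfate number will come solely from the precursor, since fragments can be completely desulfated. After correcting for adducts and other modifications, we will fit M = peptide + 993.2809 + 379.1115k + 79.9568s within 10 ppm. Here M is the neutral monoisotopic mass, k counts disaccharides beyond the hexasaccharide, and s counts sulfates. A fragment at peptide + 212.0086 Da will flag phosphate, which we will exclude from s.

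**Quality control.** Evidence for retention is narrow and does not show zero loss. We will look for lighter glycoforms that exactly follow heavier ones chromatographically. Substantial loss will prompt gentler source settings, with earlier counts reported as lower bounds.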